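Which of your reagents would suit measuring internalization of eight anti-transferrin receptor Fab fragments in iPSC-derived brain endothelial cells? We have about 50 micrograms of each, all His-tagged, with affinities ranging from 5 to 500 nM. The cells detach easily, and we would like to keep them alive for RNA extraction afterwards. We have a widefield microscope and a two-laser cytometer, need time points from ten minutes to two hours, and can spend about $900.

I'd label each Fab directly with an amine-reactive, pH-sensitive dye, such as Thermo Fisher's pHrodo iFL Red or Green, and image live on your widefield. These brighten in acidic compartments, so you can follow the same wells without washing or detaching, then extract RNA. I can't confirm stock or prices, but dye and desalting columns should fit $900. Avoid anti-His antibody labels, which can crosslink the receptor and change trafficking.

Label about 25 µg of each Fab in amine-free buffer at pH 8.3, aiming for one or two dyes per molecule. Pilot one first to check recovery and binding, and correct comparisons for each conjugate's brightness at pH 5.

Use collagen IV and fibronectin-coated 96-well imaging plates at 37°C, imaging at 10, 20, 30, 60 and 120 minutes. Try 50 and 500 nM, since occupancy will differ greatly across your affinities. Triplicates at both doses in 100 µL use about 8 µg per Fab. Include untreated cells, a labeled irrelevant Fab and unlabeled competition at the lower dose, then lyse directly in the wells.

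Early and recycling endosomes are only mildly acidic, so dim signal needn't mean poor uptake. If early points matter most, use Alexa Fluor 488 Fabs with an anti-Alexa Fluor 488 surface quenching antibody. That also suits your cytometer, but needs separate wells per time point.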